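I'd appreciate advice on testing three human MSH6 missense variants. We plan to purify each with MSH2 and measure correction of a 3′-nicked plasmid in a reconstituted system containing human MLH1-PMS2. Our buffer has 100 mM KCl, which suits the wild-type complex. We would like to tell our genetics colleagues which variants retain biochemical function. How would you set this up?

Compare each variant with wild type at both 100 and 140 mM total KCl. Include salt from protein stocks and dilutions in the calculation, match it across tubes, and leave out MLH1-PMS2 for background. At each concentration, measure repair and also nicking, using a denaturing gel and Southern blot.

I suggest this because yeast Msh2-Msh6-S1036P repairs normally at 100 mM but poorly at 140 mM, where wild type is unaffected. It is a lone example, and whether human proteins behave similarly is unsettled, so this comparison is your check. If your wild type also loses activity, try an intermediate concentration.

Why would so little salt matter? The yeast mutant has a salt-sensitive defect in activating the Mlh1-Pms1 endonuclease. Activation is severely impaired at 140 mM and returns at 100 mM. The particular molecular interaction that salt disrupts has not been identified.

Report any variant that alone falls at higher salt as salt-sensitive. For those matching wild type throughout, tell your colleagues they are proficient at the stated KCl concentrations, without claiming normal function in cells.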